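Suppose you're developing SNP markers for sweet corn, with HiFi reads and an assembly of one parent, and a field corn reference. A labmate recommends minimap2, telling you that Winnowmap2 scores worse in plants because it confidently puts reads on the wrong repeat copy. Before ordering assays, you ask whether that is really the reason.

That explanation is only possible. The lower scores could also reflect truth sets built with minimap2 favoring minimap2. In humans, the aligners perform alike.

Start with minimap2, but remember that corn reads with no one-to-one reference match still create false SNPs inside trusted regions. Simulate reads from your parent's assembly. Map them genome-wide twice, once complete and once keeping only reads drawn mostly from one-to-one sequence. Score against assembly-derived variants. Does precision rebound? Then you have mismapping, so test whether stricter masking helps, and pass over SNP clusters beside large presence/absence variants when ordering assays.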